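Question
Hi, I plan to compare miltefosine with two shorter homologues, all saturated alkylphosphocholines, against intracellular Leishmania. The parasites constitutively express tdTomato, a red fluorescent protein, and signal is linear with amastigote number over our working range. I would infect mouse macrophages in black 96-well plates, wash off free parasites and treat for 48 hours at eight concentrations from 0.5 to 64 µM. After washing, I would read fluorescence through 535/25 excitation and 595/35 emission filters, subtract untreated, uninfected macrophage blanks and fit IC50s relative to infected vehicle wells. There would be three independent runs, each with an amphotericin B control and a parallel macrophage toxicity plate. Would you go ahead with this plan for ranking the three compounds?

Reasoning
Your ranking depends most on red fluorescence still tracking living amastigotes after treatment, which a calibration against parasite number does not strictly establish. tdTomato is a stable protein, so dead parasites could keep glowing. If one homologue ruptured them while another left them intact, equal killing could produce different IC50s.

For that to reorder your compounds, though, they would need quite different modes or speeds of killing. They share a head group and differ only in chain length, so a similar lag is more plausible, and 48 hours allows considerable time for leakage and degradation in the parasite's vacuole. Lingering signal might raise all the apparent IC50s, but is much less likely to reverse them. Amphotericin B will also show whether killing can bring the signal near background in that time.

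I also considered whether untreated blanks could miss a signal caused by the drugs. Saturated alkylphosphocholines have no chromophore that absorbs or emits at your wavelengths, and you wash before reading, so direct interference is implausible. Stressed macrophages can become more autofluorescent, but that is generally strongest at shorter wavelengths, and I see no reason to expect it to rival tdTomato.

A more credible problem is that these compounds are surfactants. At the highest doses they could damage macrophages, which would wash away with their parasites and mimic efficacy. Your parallel toxicity plate already addresses that by showing where host damage begins. Chain length will also affect serum binding and uptake, but those differences are part of potency in a cellular assay run in a common medium.

Finally, from what is known of this class, miltefosine usually acts in the low micromolar range and shorter chains tend to be weaker. A homologue might therefore fail to reach half inhibition by 64 µM. That would still place it below miltefosine, although two such results would leave the homologues tied.

So yes, I would go ahead as written. I am fairly confident that three independent runs with your existing controls will give a sound ranking within the range tested.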